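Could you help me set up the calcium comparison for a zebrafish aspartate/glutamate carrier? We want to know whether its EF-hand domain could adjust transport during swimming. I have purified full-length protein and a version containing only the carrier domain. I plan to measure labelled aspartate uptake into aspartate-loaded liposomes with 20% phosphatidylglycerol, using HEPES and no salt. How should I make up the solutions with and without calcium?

A quick EGTA-versus-calcium result could credit the EF hands with an effect of simply supplying cations. That happens with human citrin in anionic liposomes without salt, for reasons still unclear. Your fish protein may do likewise, so design around it.

1. Prepare proteoliposomes of each construct with 5 mM EGTA and 3 mM MgCl₂.
2. Most importantly, include magnesium in both uptake solutions. Aim initially for 1.5 mM free, although you may need a different amount, in 20 mM HEPES (pH 7.4) with 5 mM EGTA.
3. Leave one solution without calcium and bring the other to 1 mM free, approximately 6 mM total. Correct for EGTA binding so that free magnesium agrees, then match pH.
4. Assay both proteins in both solutions, confirming that the shorter one works, because truncation can cost activity.

If magnesium sustains transport and calcium makes no difference, do not propose regulation. If stimulation remains, repeat with extra magnesium, and pursue the swimming hypothesis only if the full-length protein keeps a response that the active carrier domain lacks.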